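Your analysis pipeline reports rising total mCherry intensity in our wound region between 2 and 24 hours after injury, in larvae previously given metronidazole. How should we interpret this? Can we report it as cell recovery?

No, not on that measurement alone. Total intensity tells you how much mCherry is in the region, and the protein long outlasts the cells that made it. Assuming these are nitroreductase-mCherry larvae, my best bet is that leftover protein is collecting at the wound. I would consider these causes, in order:

1. Debris is accumulating, often inside phagocytes. Look for bright, irregular puncta, and exclude them by size and shape.
2. Damaged cells are taking up released mCherry. Wounded muscle fibres could trap it as they reseal, appearing evenly red within hours. Test for overlap with far-red dextran injected before wounding, and exclude those cells.
3. Surviving cells are migrating in or dividing. These should be intact, nucleated and trackable, and you can count them directly.
4. The measurement is drifting through autofluorescence or changing wound size. Fix the region and exposure, subtract background, and check injured non-transgenic siblings.

Start by opening the raw stacks at 2 and 24 hours to see what is actually bright. Then compare treated and vehicle larvae, each with and without injury. To claim recovery, show rising numbers of intact cells out to 48 or 72 hours, supported by EdU or by in situ detection of the reporter transcript.

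For now, report it as "increased wound-associated mCherry fluorescence".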